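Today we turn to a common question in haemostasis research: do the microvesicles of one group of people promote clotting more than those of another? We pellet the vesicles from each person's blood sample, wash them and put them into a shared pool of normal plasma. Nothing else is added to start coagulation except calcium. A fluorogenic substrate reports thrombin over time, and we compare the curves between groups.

Notice that the vesicles are the only trigger, and a feeble one. The plasma's tissue factor pathway inhibitor, TFPI, restrains tissue factor–VIIa, factor Xa and early prothrombinase, so healthy people's curves often start late, repeat badly and remain unfinished at 90 minutes. You cannot calculate their area, and their peaks read too high.

You should leave out phospholipid, which hides group differences, and corn trypsin inhibitor, which suppresses the vesicles' contact signal. But the decisive step is blocking TFPI. Give the plasma 15 minutes at 37°C with inhibitory anti-human TFPI antibodies, titrating from a starting point of 100 µg/mL. Then combine 70 µL of it with 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Calibrators get treated plasma too.

With that brake released, stray activation matters, so draw your pool into citrate tubes chosen for low contact activation. Tube choice is less firmly established, so verify flat treated blanks yourselves. And remember that you are now measuring isolated vesicles, which tells you nothing about anyone's own TFPI regulation.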